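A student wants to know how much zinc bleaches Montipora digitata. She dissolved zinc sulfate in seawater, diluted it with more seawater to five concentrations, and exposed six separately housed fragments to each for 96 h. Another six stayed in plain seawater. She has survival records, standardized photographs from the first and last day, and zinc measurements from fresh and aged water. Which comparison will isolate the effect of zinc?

Start from what makes a fragment pale. To a first approximation:

Treated response = background + carrier effect + chemical effect + any interaction between carrier and chemical.

A solvent control estimates the first two terms, but only for the endpoints scored. That matters when a poorly soluble chemical is delivered in dimethylformamide (DMF). This coral can eject its digestive filaments below the customary 100 µL/L of DMF while its colour and survival look normal. Such a test calls for a solvent-free saturated stock, or at least for scoring ejection.

Here the zinc salt went straight into seawater. Both carrier terms are zero, which leaves:

Chemical effect = treated response − seawater control response.

The ordinary comparison is therefore right. She should calculate each fragment's final minus initial greyscale brightness, confirm that the controls stayed healthy, and fit brightness gain against concentration with those controls as the baseline. If 100 × measured/nominal falls outside 80–120%, she should use mean measured zinc. She then reports the bleaching EC50, or the LC50 if that is lower.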